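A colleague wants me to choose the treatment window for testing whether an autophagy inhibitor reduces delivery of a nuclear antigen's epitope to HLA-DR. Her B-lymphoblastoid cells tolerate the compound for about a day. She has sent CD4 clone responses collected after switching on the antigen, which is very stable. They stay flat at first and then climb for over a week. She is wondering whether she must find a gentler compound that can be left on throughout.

The window depends on how fast established cells resupply the epitope. Her curve includes the time needed to accumulate protein, so it could make us discard a usable inhibitor.

I need cells already presenting steadily, with their existing epitopes cleared. This can work for class II if the acid treatment is long and cold. I will wash them in PBS, hold them on ice for 20 minutes in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, neutralise with complete medium, wash and reculture. Samples taken immediately, through the first day and on later days will be fixed, quenched and assayed below saturation. Recovery is (stripped − background)/(unstripped − background), with antigen-negative cells supplying background.

Support for this treatment covers only a few epitopes, so I need a starting value near zero, good viability and a response to peptide-pulsed stripped cells. If recovery is clearly measurable within a day, we can compare inhibitor with vehicle over that interval, repeating the survival and peptide checks with drug. Only otherwise would I seek another compound.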